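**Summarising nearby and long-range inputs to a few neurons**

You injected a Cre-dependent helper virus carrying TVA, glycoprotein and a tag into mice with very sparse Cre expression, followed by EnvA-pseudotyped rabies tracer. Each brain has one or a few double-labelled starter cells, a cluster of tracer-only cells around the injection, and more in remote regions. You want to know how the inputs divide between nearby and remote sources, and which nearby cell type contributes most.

**Likely problem.** Counting every tracer-only cell inflates local input. Helpers, including split-ATG designs, can leak enough TVA without Cre to admit properly pseudotyped tracer, while the tag stays undetectable. These cells apparently lack enough glycoprotein for distant spread, so only the local count rises. They can be as numerous as one starter's labelled local inputs.

**Remedy.**

1. Inject several no-Cre animals using the same virus batches, doses and coordinates, and sample them identically. Match survival time, because labelling accumulates. Background measured elsewhere is no substitute.
2. Count local non-starter cells (L) and distant cells (D) in each experimental brain, and local cells (B) in each control. Confirm that controls have no distant labelling, and compare spatial spread between groups.
3. Calculate (mean L − mean B)/mean D. Bootstrap animals in both groups for an approximate interval. Avoid logarithms, since corrected counts may be zero or negative.
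4. Take the highest control count, Bmax, and calculate (L − Bmax)/D for each brain. Where L does not exceed Bmax, keep the brain and report its local labelling as indistinguishable from background.
5. In brains above Bmax, test a leading cell type with count C by charging all background to it: (C − Bmax)/(L − Bmax).
6. Report raw, control and corrected values, and claim only what survives subtraction.

**If you have no controls.** Present L/D as an upper estimate of the transsynaptic labelling ratio, and do not claim local dominance.

**If a brain has no clear starter.** A few local cells after long survival, with nothing distant, probably represent background alone. Do not assume a starter died.

**Limits.** Subtraction cannot tell you which cells are connected, and Bmax is not a strict ceiling. Tracing captures a small, possibly biased fraction of inputs. The correction matters little if local counts dwarf background or you compare only distant regions.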